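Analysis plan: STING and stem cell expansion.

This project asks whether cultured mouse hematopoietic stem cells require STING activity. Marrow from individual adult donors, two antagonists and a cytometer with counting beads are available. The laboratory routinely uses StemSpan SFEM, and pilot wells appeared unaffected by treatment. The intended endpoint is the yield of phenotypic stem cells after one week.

Run the perturbation in polyvinyl alcohol (PVA) medium alongside SFEM before declaring STING dispensable. Albumin-containing SFEM encourages differentiation and inflammatory cytokine release, which can conceal a need for basal interferon signaling. Dose escalation may leave that need concealed.

1. Allocation. Every donor will supply vehicle and antagonist wells in both media. The albumin-free medium will be F-12 with 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. We will seed 100,000 Lin−cKit+ cells/ml on fibronectin at 5% oxygen and renew two-thirds of the medium, including drug, every two to three days.

2. Dosing. We will select the lowest effective concentration in PVA and confirm with the second antagonist. An APEX1 nuclease inhibitor will serve as a control expected to impair expansion in both media.

3. Environment. Lineage-positive cells and supernatant CCL5, IL-1β and IFN-β will show whether the cultures differ as intended.

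4. Endpoint. We will record absolute Lin−Sca-1+cKit+CD150+CD48− numbers on days 3 and 7, because a shrinking population can still gain in frequency.

5. Primary test. With R defined as antagonist count divided by vehicle count, each donor yields log(R in PVA) − log(R in SFEM). We will test the day 7 mean against zero. Negative values indicate greater inhibition in PVA.

6. Rescue. PVA cultures with and without antagonist will receive IFN-γ, initially at 160 ng/ml. Each arm will be normalized to its own cytokine-free control, and a benefit confined to inhibited cells will support compensation. We will add EPCR+CD34− gating because interferon induces Sca-1.

7. Exposure. We will assay interferon-response genes in both media. Suppression only in PVA could reflect compensation or drug binding by albumin, so it will prompt measurement of free drug.

Evidence for compensation is limited, and the media differ in several ingredients. Conclusions will specify the medium, and functional claims will await transplantation.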